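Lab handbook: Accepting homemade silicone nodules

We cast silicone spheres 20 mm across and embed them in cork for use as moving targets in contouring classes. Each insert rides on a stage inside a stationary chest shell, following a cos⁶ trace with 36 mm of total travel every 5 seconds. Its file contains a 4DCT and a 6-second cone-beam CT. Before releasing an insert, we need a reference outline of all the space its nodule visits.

The usual shortcut is to outline the cone-beam image, since it spans a whole cycle. At this travel, that loses about two thirds of the envelope. The nodule rests near exhale, and too few projections catch it elsewhere to form anything solid enough to outline.

1. Work out the geometry, so that you have an independent reference. For diameter d, the nodule occupies V = πd³/6, or 4.2 cc. With amplitude A equal to half the travel, it sweeps V + πd²A/2, or 15.5 cc. The 4DCT maximum intensity projection (MIP) should come close.

2. Classify the amplitude, because this matters most. Fast-scan outlines follow the MIP through 10 mm, then fall suddenly, settling near 1.2V from 15 mm. Our 18 mm amplitude should therefore yield only about 5 cc. Between 10 and 15 mm, measure instead of interpolating.

3. Log the trace and reconstruction, since they affect what survives. Sine and hysteresis traces preserve roughly 80% at 15 mm. With cos⁶, switching algorithms or choosing another period from 4 to 8 seconds is no cure, and metal artifact reduction can trigger collapse at 10 mm.

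4. Segment at −600 HU, then erase artifacts by hand in one fixed lung window. This keeps outlines comparable.

5. Rescan several times if you slow the cycle beyond 6 seconds. Each scan then samples a different part of the breath, and volumes can differ by a few cc.

6. Align the images on the chest shell and calculate Dice overlap with the MIP, because a collapsed outline looks deceptively solid. Expect around 0.8 if it is complete and 0.3–0.5 if it has collapsed.

7. Verify the MIP with a 60-second scan, which should agree within about 1 cc here. File the verified MIP outline as the reference.

Support for these cutoffs is limited to one sphere size and scanner model, with regular motion in a lung phantom. The transition may depend on travel exceeding diameter, so step through amplitudes for each new insert design.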